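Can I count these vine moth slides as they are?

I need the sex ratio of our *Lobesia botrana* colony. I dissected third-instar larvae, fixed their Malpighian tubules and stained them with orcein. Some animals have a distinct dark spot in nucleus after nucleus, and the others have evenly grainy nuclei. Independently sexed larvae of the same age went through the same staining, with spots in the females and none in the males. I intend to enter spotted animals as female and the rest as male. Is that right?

Yes, you can count them that way.

The spot is sex chromatin, formed by the many copies of the W chromosome in a polyploid female nucleus. Its absence becomes misleading when females of the species and stage being examined do not reliably display it. In *L. botrana*, that happens in the fifth instar, whose highly polyploid nuclei may have a tiny body or none, however good the stain. You dissected third instars, where ploidy is lower and the body is clear, and your reference larvae confirm that it shows in your hands.

Here is the whole routine.

1. Keep one animal per slide. For any further preparations, fix the tubules briefly in Carnoy fixative and stain with 1.5% lactic acetic orcein.
2. Start each session with the reference slides, so that you have the appearance of both sexes fresh in your mind.
3. Look through many of the oval nuclei from each larva. One speck in one nucleus could be debris.
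4. Enter a larva as female when the body recurs consistently, even if it is small.
5. Enter a larva as male when its nuclei are well stained and consistently lack the body.
6. Divide the number of females, F, by the number of larvae, N, and report F/N with a binomial confidence interval.

If a slide turns out to be torn or too pale to read, list that animal as undetermined and keep it in N. With U such animals, the female fraction of your sample lies between F/N and (F+U)/N. If every slide is readable, this is simply F/N.

Mention the instar and the reference animals when you write it up, since they are what justify your male calls. You have no need to rear another batch or adjust the count.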